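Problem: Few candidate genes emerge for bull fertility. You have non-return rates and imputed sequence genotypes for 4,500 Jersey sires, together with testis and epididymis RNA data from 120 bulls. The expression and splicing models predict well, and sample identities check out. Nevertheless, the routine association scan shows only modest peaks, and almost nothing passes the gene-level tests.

Likely cause: The loci may be recessive. Additive testing preserves roughly 2q/(1+q) of their chi-square signal, under a fifth at allele frequency q = 0.1.

Remedy: Supply recessive statistics to S-PrediXcan and colocalization while leaving the dosage models unchanged. Carriers can have altered RNA and normal fertility, so the two codings can detect one haplotype.

Refit the genomic mixed model with 1/0/0 and 0/0/1 codings wherever minor allele and tested homozygote frequencies exceed 0.5%. Save each variant's better result, changing the sign for 1/0/0. Use these statistics, unthresholded, at loci where they outperform the additive scan. Test genes and intron clusters with separate Bonferroni corrections. Run coloc.abf within ±5 Mb of peaks with P < 5×10⁻⁸, and require PP.H4 above 0.8. Try both tissues, because failure in one does not exclude a gene.

Verification: Conditioning on the best colocalized variant should remove the peak. Experience with this remedy is limited and its gene P values are approximate, so examine the rest of the genome for inflation.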